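**Class handout: Promising beginnings**

"Both identity markers are present, so this batch will make plenty of insulin-producing cells." That quick reading of a pancreatic progenitor culture can be badly wrong. The marked cells may also express intestinal genes, possibly reflecting altered patterning, and deliver very little.

In the freshwater animal Hydra, removing head and foot and holding a wound open activates Wnt genes, which help to specify heads. Two strains then sprout extra heads, while a third doesn't, perhaps because it inhibits them more strongly. In each case, a real signal leaves later requirements untested.

**Exercise**

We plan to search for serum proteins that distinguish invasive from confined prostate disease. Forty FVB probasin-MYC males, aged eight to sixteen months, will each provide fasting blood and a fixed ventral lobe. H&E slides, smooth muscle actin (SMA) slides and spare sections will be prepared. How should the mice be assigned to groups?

**Solution**

Grouping depends on whether a transition is complete, so a sign of its onset would admit too many animals. Vanishing SMA resembles the progenitor markers or Wnt activity, while carcinoma resembles insulin production or a head. Sorting by SMA would put confined disease in the invasive group and blur any serum difference.

Cribriform lesions, in which cells bridge the lumen, often lose nearly all SMA before invading, while basal cells persist. Stain the spare sections for keratin 5 or p63. Assign a mouse to unequivocal carcinoma only for infiltrating glands devoid of basal cells, confirmed at a second level. Give apparent microinvasion its own group. It buds from cribriform lesions and is less atypical than intraepithelial neoplasia, so inspect those borders before calling any mouse free of invasion.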